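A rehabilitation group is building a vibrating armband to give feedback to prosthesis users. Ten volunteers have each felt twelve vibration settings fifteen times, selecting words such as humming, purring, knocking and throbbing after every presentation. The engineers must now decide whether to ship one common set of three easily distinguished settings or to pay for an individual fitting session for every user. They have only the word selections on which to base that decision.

Two people can notice the same change in a sensation and record it with entirely different words. The fitting decision depends on whether they find the same settings different.

**Question 1. Why might correlating word selections lead to unnecessary fittings?**

Suppose one wearer replaces "knocking" with "humming" just where another replaces "throbbing" with "purring." The same settings would serve both, yet their tables correlate poorly. Taking away each word's average rate only shifts values within columns, so the mismatch survives. Distances between settings, measured within each wearer, reveal the common pattern.

**Question 2. What should the engineers calculate?**

They should tabulate each wearer's word proportions by setting, using only perceived presentations. Next, they reduce each table to the principal components explaining 95% of its variance, centering but not standardizing. That reduction matters little. The decisive step is to find the distance between each two settings by squaring their score differences, adding them and taking the square root. Each matrix is divided by its maximum, and any repeat matrices for a wearer are averaged. The 66 unique distances, without the diagonal zeros, are then correlated between all pairs of wearers. Mean Pearson's r measures agreement on the pattern, while the word correlation, reported alongside, describes common vocabulary.

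**Question 3. What would justify a common set?**

Agreement should be high, with a confidence interval from jackknifing wearers, and well above values obtained by shuffling setting labels across rows and columns together. Low agreement favors fitting only if individuals are reliable, estimated as 2r/(1+r) from distances in random halves of their trials.

The engineers should plot the matrices and recompute within clusters, since one shared boundary supports only two signals. Regressing distances on parameter differences helps show whether strength alone separates them. They can then shortlist three settings that lie far apart for everyone. These need not feel identical across wearers, and the method has limited validation, so users should try telling them apart before the design is fixed.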